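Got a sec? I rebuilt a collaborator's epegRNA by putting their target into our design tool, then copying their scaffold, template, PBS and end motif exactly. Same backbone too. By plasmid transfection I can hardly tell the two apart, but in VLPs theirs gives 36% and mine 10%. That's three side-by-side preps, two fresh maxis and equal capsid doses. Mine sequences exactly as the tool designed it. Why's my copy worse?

My bet is an extra G at the 5′ end of the spacer, the part you let the tool choose. Design tools often add one for U6 transcription, making a 21-nucleotide spacer. In VLPs that can cost severalfold in editing at some targets, probably because the overhang weakens loading into Cas9 and may slow nicking. Transfection supplies enough guide for days to hide a modest defect, whereas VLPs deliver one limited dose. Your repeats make prep quality unlikely, and your sequencing only shows that you built what the tool designed.

Align your plasmid against a read of their actual plasmid, from promoter to terminator, and look for these differences:

1. The spacer starts differently or has a different length, most likely 21 nucleotides in yours and 20 in theirs. Copy theirs exactly, and check that the vector or cloning overhang doesn't add a G back. Either the native 20-mer, even starting with T, or G followed by positions 2 to 20 can work. The starting base can reduce or shift U6 initiation, so compare both for new targets.
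2. A linker or junction differs. You didn't mention the linker between the PBS and end motif, which tools may redesign or omit, and which affects folding. Restore theirs, along with the same terminator length.
3. Theirs has a packaging aptamer outside the parts you copied. One within the scaffold would have come along, but a separate MS2 or com hairpin is easily missed and would matter mainly in VLPs. Add it in the same position.

Then make small parallel preps of theirs, yours and yours with the difference corrected, changing one feature at a time if there are several. Compare three or four capsid-matched doses. Recovery to their level confirms the cause. While you're cloning, try diluting both guide plasmids 10-fold and 100-fold with editor and total DNA held constant. If a gap opens, yours is weaker in expression or activity, and if they stay level, packaging or stability is more likely.

Should the cassettes prove identical, sequence both whole plasmids. If you just need it working, retransform their plasmid and use that.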